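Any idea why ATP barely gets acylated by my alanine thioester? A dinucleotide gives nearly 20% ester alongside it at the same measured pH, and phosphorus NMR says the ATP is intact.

My best bet is that the triphosphate itself suppresses the reaction. Your dinucleotide's linkage carries one negative charge, and such diesters react about as well as plain nucleosides. ATP carries three to four, so it can be perfectly intact and still be a poor substrate. I would consider these causes in order:

1. The charge is slowing acylation, probably by making the ribose diol harder to deprotonate. Try one and two equivalents of magnesium chloride per ATP, readjusting the pH afterwards because binding releases protons.

2. The donor is being lost faster in the ATP tube. This is unlikely, since phosphates barely react with these thioesters. Free alanine would then appear faster than in a blank without ATP. If it does, lower the ATP concentration or replenish the donor.

3. You are making ester but missing it. Acylation barely shifts the phosphorus signals, and ATP species can elute together near the void on C18. Look for new downfield ribose signals and shifted anomeric doublets by proton NMR, and check that they disappear after brief treatment at pH 10.

Phosphate suppression may not hold in every system, so check it in yours. The quickest test is to run adenosine, AMP, ATP, ATP with magnesium, and your dinucleotide side by side, plus a blank containing only donor and buffer. Use about 10 mM substrate with your usual donor concentration, and measure ester, remaining thioester and pH at roughly 2, 8 and 24 hours. If adenosine works while AMP and ATP lag, with similar donor survival, phosphate charge is the likely explanation. If your original comparison was in a single tube, donor loss is already excluded.

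Should magnesium fail and you need aminoacylated ATP itself, activate Boc-alanine with carbonyldiimidazole, acylate the ATP, and deprotect briefly with cold anhydrous TFA. Purify it cold near pH 4 and store it frozen. If you only need a model of an RNA end, stay with the dinucleotide or use plain adenosine, whose 5′-hydroxyl barely competes.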